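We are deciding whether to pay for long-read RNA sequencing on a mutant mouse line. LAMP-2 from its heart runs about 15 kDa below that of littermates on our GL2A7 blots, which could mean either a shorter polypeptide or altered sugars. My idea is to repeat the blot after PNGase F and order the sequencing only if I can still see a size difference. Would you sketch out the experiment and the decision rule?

As designed, this could cancel your sequencing for the wrong reason. GL2A7 is liable to detect nothing once PNGase F has acted, so you would see no difference even if the mutant protein were shorter.

Base the decision on an antibody proven to detect deglycosylated mouse LAMP-2. A cytoplasmic tail antibody may serve, but check its isoform specificity and that it detects undigested mutant protein, since an altered transcript could change the tail.

For each genotype, prepare a digest and an otherwise identical reaction without enzyme. Confirm that LAMP-1 shifts in the same digests using C54H11. Include a GL2A7 strip to see how it behaves in your hands, because the few accounts of this problem do not all agree.

Wild-type LAMP-2 should land around 40-50 kDa. If two visible bands converge, pursue N-glycosylation. If a gap persists after complete digestion, sequencing is reasonable: dividing the gap by 0.11 kDa estimates the missing residues, although O-glycans could also contribute. If the lanes are blank, postpone the decision until you can detect the protein.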